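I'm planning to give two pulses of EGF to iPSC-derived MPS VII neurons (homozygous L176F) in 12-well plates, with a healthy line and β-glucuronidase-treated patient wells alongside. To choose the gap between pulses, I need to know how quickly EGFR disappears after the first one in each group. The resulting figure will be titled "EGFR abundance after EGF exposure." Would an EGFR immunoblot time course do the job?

Yes, it would. An EGFR blot misleads in these neurons when it is made to speak for other receptors, since EGFR falls normally while ligand-induced loss of the coxsackievirus and adenovirus receptor fails. Your pulse spacing and your figure concern EGFR itself, so you are measuring the right protein.

Bind EGF in the cold, switch to fresh warm medium, and collect lysates at 0, 0.5, 4 and 24 hours, with matching unstimulated wells. Normalize to total protein and time zero, repeat across independent differentiations, and choose your interval from those curves.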